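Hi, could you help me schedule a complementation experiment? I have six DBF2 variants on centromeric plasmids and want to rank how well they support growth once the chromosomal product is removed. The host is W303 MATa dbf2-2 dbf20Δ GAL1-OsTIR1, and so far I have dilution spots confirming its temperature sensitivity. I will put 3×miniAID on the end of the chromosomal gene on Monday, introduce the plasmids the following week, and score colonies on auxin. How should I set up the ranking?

Change Monday's job, because the host you describe would be dead before it received a plasmid. With Dbf20 absent, a C-terminal tag pushes Dbf2-2 below the activity needed for survival, even with OsTIR1 uninduced and no auxin. Dropping to a single miniAID is also lethal. Ranking variants in a rare survivor could mean ranking them in a mistargeted or suppressed strain.

First, bring in CDC14-TAB6-1 by a cross or integration, and verify it by sequencing. This dominant allele partly frees Cdc14 from its nucleolar anchor, easing the need for Dbf2. The three-repeat strain then grows efficiently but still stops proliferating upon degradation, which gives you a window for complementation.

Second, add 3×miniAID-kanMX and recover transformants at 25°C on YPD containing G418. Sequence the allele to make sure tagging has not repaired its mutations.

Third, test the new host and its untagged parent at 30°C on YPD and on 2% raffinose, 1% galactose plates with and without 0.1–0.25 mM indoleacetic acid. Keep clones that fail only when galactose and auxin are both present. Bank several, recording their markers and whether they retain wild-type CDC14.

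Fourth, follow the tagged protein by western blot at 30°C, since growth failure can occur with some protein left. Use that curve to time any liquid samples, and watch budding, DNA content and lysis, because the cells need not arrest uniformly. Heating would require a separate pilot.

Finally, introduce the six variants, empty vector and wild-type DBF2 into this same host. Recheck the auxin response on your plasmid-selection medium, then rank growth between the two controls under identical conditions. Report the result as complementation in a CDC14-TAB6-1 background. A variant that is poor at promoting Cdc14 release may look better here than it would otherwise.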